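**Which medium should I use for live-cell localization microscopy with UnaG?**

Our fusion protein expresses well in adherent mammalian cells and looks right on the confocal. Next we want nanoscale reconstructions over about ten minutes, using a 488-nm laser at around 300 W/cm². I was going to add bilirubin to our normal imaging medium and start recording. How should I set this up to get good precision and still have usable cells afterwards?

Add glucose oxidase and catalase along with the bilirubin to scavenge oxygen. That may sound wrong for living cells and a label that switches by photo-oxidation, but blinking carries on for upwards of 15 minutes. Molecules stay on roughly five times longer and deliver more photons. In your normal medium, many flashes would go undetected and prolonged illumination would halt movement inside the cells.

Start with phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES, pH 8. You need that much buffer because the oxidase makes acid. Right before imaging, mix in 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin, choosing the low end for endoplasmic reticulum. You need no ultraviolet activation, and thiols or ascorbate barely change off-switching.

Use plenty of liquid and your planned intensity. Frames longer than 150 ms gather about 1,200 photons per event, enough for around 12 nm precision on immobilized molecules. Shorter frames buy speed at the cost of precision, and one-second reconstructions require high-density fitting. It is normal for localization counts to roughly halve before plateauing.

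If spots crowd together, use less bilirubin, since letting oxygen in wastes photons. The share of molecules emitting is k_on/(k_on + k_off). In reciprocal seconds, k_on is about 0.12 times the micromolar bilirubin concentration, and k_off is about 0.02 times the intensity in W/cm², or 0.10 times in air. With scavenger, 0.5 µM at your intensity predicts about 1%.

Finish by putting the cells back in growth medium. Test the buffer by comparing photons per event with and without the enzymes, and watch exposed and unexposed cells for several hours. Score intracellular motion as well as shape and viability staining, because frozen cells can look fine.

Protected Cos7 cells can live beyond three hours after up to 15 minutes of such light. Support comes only from that line under epi-illumination, so revalidate for other cells, larger doses or longer follow-up. Don't assume normal physiology, especially for processes that need oxygen.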